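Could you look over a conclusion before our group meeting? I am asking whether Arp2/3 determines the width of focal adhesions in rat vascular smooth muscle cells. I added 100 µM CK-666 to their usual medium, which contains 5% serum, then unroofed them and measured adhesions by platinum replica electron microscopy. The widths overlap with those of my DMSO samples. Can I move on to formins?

Don't move on yet. Plenty of branched actin withstands CK-666 in 2–10% serum, which could hide an effect. Lower the serum to 0.1% for about 18 hours, then give 200 µM drug for 4 hours, still in 0.1%. Compare widths against equally starved cells given matching DMSO, because starvation can itself alter adhesions. Support for this regimen is qualitative, so score branched networks beside adhesions in your own replicas. They should persist in controls and become scarce with the drug. If they stay common, unchanged widths cannot rule out Arp2/3.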